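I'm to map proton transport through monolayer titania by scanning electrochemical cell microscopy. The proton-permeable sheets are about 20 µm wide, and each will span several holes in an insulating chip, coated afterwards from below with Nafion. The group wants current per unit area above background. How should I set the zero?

The handiest reference is sheet lying on solid chip, but that assumes that a blocked path downwards means no path at all. If a permeable layer buckles, the space underneath may lead sideways to an outlet.

Coating could buckle my titania, and every hole is an outlet. I might then count transport as background, subtract too much and understate the current.

In monolayer boron nitride, wrinkles joined to a polymer-backed hole can conduct over intact substrate, probably via water inside them. Evidence is sparse even there, so for titania it's just a suspicion. I'll take atomic force height and adhesion maps after coating, including holes beyond the scan, and set zero on flat supported patches away from wrinkles and rims. Then I'll overlay the current. If channels operate, active lines should follow ridges back to holes. Supported activity without that connection is what I'll investigate for leakage.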